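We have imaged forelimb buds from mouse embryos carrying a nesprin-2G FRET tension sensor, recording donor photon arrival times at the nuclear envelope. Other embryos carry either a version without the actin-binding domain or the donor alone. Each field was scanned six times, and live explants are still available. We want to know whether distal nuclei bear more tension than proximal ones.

A donor decays at rate 1/τ = 1/τD + kFRET, where τD is its lifetime alone. Tension separates the fluorophores, lowering kFRET and lengthening τ.

Tissue adds fast autofluorescence, so the recorded decay is A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response. Fit each whole field by Poisson maximum likelihood, cutting the background tail by one automatic rule. Fix τauto and the response, refit each envelope's pooled frames, and keep τsignal. Averaging the components would restore the contamination.

Subtracting the headless lifetime isolates force only if truncation changes nothing else affecting kFRET. Such controls usually read shorter than their sensors, but nesprin-2G and NEMP1 controls can read longer in mouse limb buds, implying negative tension. That evidence is limited and unexplained, so test your own baseline.

Confirm that donor-only reads longest, compare sensor and control means, and check that the control localises correctly and reads alike distally and proximally. Rho-kinase inhibition should shorten the sensor's lifetime, while stretch should raise or broaden it. Then compare distal with proximal τsignal within the full-length sensor, using embryos as replicates.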